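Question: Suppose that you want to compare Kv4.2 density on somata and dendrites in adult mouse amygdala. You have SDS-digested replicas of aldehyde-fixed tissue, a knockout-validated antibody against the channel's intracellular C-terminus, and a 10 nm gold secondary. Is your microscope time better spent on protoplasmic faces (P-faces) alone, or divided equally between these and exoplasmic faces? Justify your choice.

Model answer: Imaging one face means committing in advance to where an antibody binds. That is risky when the immunogen is the only guide, because a wrong choice can miss nearly everything. For example, K57/1 was raised against an extracellular loop of this same channel, yet for unknown reasons labels the P-face in fixed rodent amygdala. Observations in comparable preparations must therefore outrank the diagram.

This antibody, however, recognizes the C-terminus, for which prediction and observation agree. Cytoplasmic epitopes normally label the P-face, and C-terminal Kv4.2 labeling is known to do so in this tissue. Dividing the time would spend half of it on surfaces bearing little but background.

I would photograph P-faces of somata and dendrites, and compare particles per square micrometer within each animal.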